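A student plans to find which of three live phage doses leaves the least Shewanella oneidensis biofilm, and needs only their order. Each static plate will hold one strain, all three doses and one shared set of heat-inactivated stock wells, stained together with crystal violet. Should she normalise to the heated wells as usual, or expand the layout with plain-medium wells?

Her reference is itself a treatment, and an active reference distorts apparent effect sizes. In narcoleptic mice, for example, brainstem cannulation and vehicle infusion can nearly eliminate the attacks that a drug is meant to prevent. Heated phage stock can likewise shift a baseline, increasing biofilm and exaggerating removal. This is unexplained and inconsistent between laboratories, so check it whenever percentage removal matters.

To alter a ranking, however, the bias must differ among doses. Here all three are divided by the same positive number, which cannot change their order.

She should keep her layout, normalise the blank-corrected readings within each plate, and select the dose that is consistently lowest across independent experiments.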